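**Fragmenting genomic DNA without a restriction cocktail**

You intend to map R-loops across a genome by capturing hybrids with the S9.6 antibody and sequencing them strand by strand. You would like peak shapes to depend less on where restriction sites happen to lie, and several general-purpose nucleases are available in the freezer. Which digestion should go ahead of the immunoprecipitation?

**What matters most:** Choose mung bean nuclease. S1 looks equivalent because it also digests single strands, but on Arabidopsis DNA at the dose below it gives weaker enrichment at known peaks and a map much less like the restriction-based one. So do dsDNase and dsDNA Fragmentase. Mung bean nuclease gives a closely matching, strongly strand-specific map, and with sonication it leaves far fewer peak edges at restriction sites. The reason S1 does worse is unsettled.

**What to do:**

1. Incubate purified genomic DNA overnight at 37 °C with mung bean nuclease (TaKaRa) at 5 U per 100 µl.
2. Extract with phenol-chloroform.
3. Sonicate to roughly 250 bp.
4. Capture hybrids with S9.6, processing an RNase H-pretreated control in parallel.
5. Build and sequence a single-stranded DNA library.

**Where it applies:** The overnight digest works on Arabidopsis seedling DNA, and a two-hour, low-input version works on zebrafish DNA. For another species, begin with the steps above, and proceed to the full sample set once you see that RNase H removes the signal.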